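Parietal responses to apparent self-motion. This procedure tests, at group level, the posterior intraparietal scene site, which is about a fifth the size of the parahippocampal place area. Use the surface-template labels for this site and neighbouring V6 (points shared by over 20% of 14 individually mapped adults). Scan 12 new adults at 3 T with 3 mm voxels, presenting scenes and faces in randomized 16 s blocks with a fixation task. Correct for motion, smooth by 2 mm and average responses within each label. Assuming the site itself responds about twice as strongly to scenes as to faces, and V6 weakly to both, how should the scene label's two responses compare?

Template labels work best for sizeable areas that keep a consistent position relative to cortical folds, so the question is whether your small site is consistent enough. A 20% overlap threshold is permissive, and in any new participant the label will include some surrounding cortex. To erase the preference, though, it would have to miss the site in most people. That is unlikely, since it was built from where individually mapped sites coincided, and surface alignment respects the folding. Your 2 mm smoothing adds little blur.

Mixing with V6 is the other concern, but a neighbour that responds weakly to both categories reduces amplitude more than it changes the ratio. As a rough illustration, if the site gives 2 units to scenes and 1 to faces, and half the label is tissue giving 0.3 to each, you would measure 1.15 and 0.65, a ratio near 1.8. Cancelling the difference would take a substantial face-preferring contribution, which V6 does not supply on your assumptions.

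You should therefore see a clearly larger group response to scenes than to faces in the scene label, probably a little under twofold (roughly 1.5 to 2 times), with both amplitudes lower than individual localization would give. The procedure suits your group-level test.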